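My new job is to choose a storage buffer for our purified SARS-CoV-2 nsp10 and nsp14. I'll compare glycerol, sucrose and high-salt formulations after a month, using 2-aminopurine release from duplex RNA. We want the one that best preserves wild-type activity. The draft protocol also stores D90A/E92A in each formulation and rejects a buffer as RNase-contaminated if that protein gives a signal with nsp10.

The rejection rule stands out, because it assumes this mutant is silent. At least one preparation gives a slow rise on this substrate when nsp10 is present. If ours does too, I could reject a buffer simply for keeping protein healthy. Other labs get no detectable activity with FRET or gels, so I need to find out how ours behaves.

Before storage and afterward, I'll run each formulation without enzyme, with each separately purified subunit, with mutant plus nsp10, and with wild type plus nsp10. I'll match protein amounts and final assay conditions, then read long past the wild-type plateau while confirming that the blank stays level.

If either lone subunit roughly matches the mutant mixture's rise, I'll suspect RNase and repurify it. If only the pair rises, I'll record nsp10-dependent activity. Trace wild type could do that too, so attributing it to the mutant must wait for a fresh batch from equipment that has never seen wild type.

I'll rank the buffers by blank-corrected wild-type activity retained, and judge contamination from the blanks and single-subunit wells.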